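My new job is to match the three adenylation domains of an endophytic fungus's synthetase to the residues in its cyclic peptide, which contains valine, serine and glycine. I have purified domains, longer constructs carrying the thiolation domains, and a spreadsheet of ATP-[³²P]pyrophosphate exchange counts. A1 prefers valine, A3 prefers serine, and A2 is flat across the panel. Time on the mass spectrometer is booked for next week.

Glycine is tempting by elimination, but I need evidence. Repeating exchange won't help if A2 scarcely catalyses the back reaction that labels ATP. That is only a possibility, so I'll look for forward activity by hydroxylamine trapping before touching the construct.

Every panel member gets a 300 µL reaction at pH 8: 5 mM amino acid, 10 µM A2, 150 mM hydroxylamine, 10 mM ATP, 15 mM MgCl₂ and 75 mM Tris. These sit at 30 °C for 16 hours. One volume of 10% ferric chloride hexahydrate with 3.3% trichloroacetic acid in 0.7 M HCl develops the colour. I'll pellet the precipitate, read at 540 nm and subtract matched no-enzyme blanks. The winner must clearly beat the tube without amino acid. A1 and A3 need no rescreening.

For next week, I'll load the phosphopantetheinylated constructs using magnesium and just two equivalents or so of substrate and ATP. Glycine would add 75.07 − 18.01 = 57.06 Da. With excess substrate I might see only multiples and wrongly reject the assignment.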